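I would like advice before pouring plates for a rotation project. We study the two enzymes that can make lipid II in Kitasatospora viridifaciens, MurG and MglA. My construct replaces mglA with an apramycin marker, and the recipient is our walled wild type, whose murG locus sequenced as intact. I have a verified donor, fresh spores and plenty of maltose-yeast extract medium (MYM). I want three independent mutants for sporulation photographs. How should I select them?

Select on MYM, and use it for restreaking and screening too. Your recipient keeps murG, so its usual enzyme goes on supplying the wall when mglA is lost, and this deletion is readily recovered on routine agar.

The medium becomes a concern when you delete murG itself and leave the cell relying on MglA. Those mutants can fail to appear on MYM despite growing well there later, so they are first recovered on high-sucrose L-phase medium. Your cells face no such changeover. Sucrose would only add osmotic stress and encourage wall-deficient cells.

Set up separate matings so that your three mutants are independent. Incubate at 30°C, overlay after about 20 hours with apramycin at 50 µg/mL plus nalidixic acid to remove the donor, and allow about a week. Restreak and look for apramycin-resistant colonies that are sensitive to the backbone marker. Check by PCR that no intact mglA remains, since resistant hyphae can hold a mixture of chromosomes. Then photograph the mutants beside the parent after about seven days on MYM.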